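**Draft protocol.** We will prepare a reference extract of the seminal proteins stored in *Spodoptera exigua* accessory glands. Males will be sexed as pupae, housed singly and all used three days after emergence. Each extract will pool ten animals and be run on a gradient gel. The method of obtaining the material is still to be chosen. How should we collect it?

**Comments.** Age differences are the usual worry, but these males are all the same age.

Assigning proteins to one individual becomes doubtful when the sample has touched another, which may add its own. That affects spermatophores dissected from females. For those, the alternative is to remove her five minutes into mating and let the male finish externally, though cleavage still occurs, apparently by his own proteases.

Carry-over requires contact, however, and males isolated since the pupal stage have had none. You want the stored proteins, so ordinary dissection is right.

1. Chill the males and open their abdomens in cold saline.
2. Lift out the accessory glands and trim away the fat body.
3. Snap-freeze the glands in pools of ten.
4. Extract with the usual protease inhibitors and run the gel.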